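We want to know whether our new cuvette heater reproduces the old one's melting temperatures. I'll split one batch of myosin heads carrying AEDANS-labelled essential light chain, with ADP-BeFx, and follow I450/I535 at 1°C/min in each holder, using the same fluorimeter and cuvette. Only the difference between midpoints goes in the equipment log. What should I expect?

A label on a detachable subunit can make a transition hard to name, because the freed subunit gives the dye its own environment. This light chain can emit bluer free than bound, so a step that looks like burial probably reflects release as the regulatory domain melts. Assigning it would take measurements of the free chain.

That ambiguity matters only if you draw a structural conclusion, though. You're subtracting midpoints from identical samples heated identically, so whatever happens in one holder also happens in the other. Expect a rising step around 50–53°C, with midpoints that agree within run-to-run scatter if the heaters match. Fit both curves as usual and log the difference.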